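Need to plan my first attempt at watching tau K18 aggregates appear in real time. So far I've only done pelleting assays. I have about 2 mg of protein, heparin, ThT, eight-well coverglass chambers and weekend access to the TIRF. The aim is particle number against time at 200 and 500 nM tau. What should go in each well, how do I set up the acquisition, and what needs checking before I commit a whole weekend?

Run a short pilot first, because unseeded K18 at these concentrations may not nucleate within a weekend.

Use 300 µL per well of filtered 20 mM HEPES, pH 7.4, with 25 to 50 mM NaCl, 1 mM fresh DTT and 1 µM ThT. Add heparin last, at one mole per four of tau. I'd fill the wells with:

- Duplicate reactions at 200 and 500 nM tau.
- 500 nM tau without heparin.
- Heparin without tau.
- 500 nM tau with heparin and 1% sonicated seeds.
- Seeds alone.

Excite at 440 to 445 nm, or 405 nm if necessary, and collect around 480 nm. Start with low power, 50 to 100 ms exposures and five to ten fields per well every 15 minutes. Average frames if particles are dim. Seal the chamber, equilibrate at 37°C and use focus lock.

Beforehand, make seeds from 10 to 20 µM tau with heparin, confirming them by pelleting. Check that diluted fibrils stick and are visible, blanks are nearly empty, and focus and volume hold overnight. Bare glass can deplete tau, so try PEG passivation if seeds won't grow, rechecking capture afterwards.

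ThT can inhibit aggregation of some dilute proteins, though K18 may be unaffected. Pilot 0, 1 and 5 µM dye at the lowest tau concentration that aggregates, bringing all to 5 µM just before counting. Keep the lowest that shows particles live and matches the reaction grown without dye.

Count with one fixed threshold, remembering that you're measuring surface-bound, ThT-positive particles. If the pilot stays empty, incubate in low-binding tubes and image timed aliquots in fresh wells.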